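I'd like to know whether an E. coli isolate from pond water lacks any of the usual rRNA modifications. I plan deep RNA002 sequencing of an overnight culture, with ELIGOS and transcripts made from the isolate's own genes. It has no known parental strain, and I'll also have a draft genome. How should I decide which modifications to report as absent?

You'll be interpreting non-detection without a matched normal sample. In any such survey, the method's own gaps get mixed up with the specimen's, and sorting them by chemical family is unsafe because identical groups can register at one location and not another.

Wild-type E. coli yields only about 31 of its 36 sites, so a literal reading could credit your isolate with five imaginary losses. Writing off m6A would err the other way, since one of its two sites normally shows. We don't know why, and other labs get mixed results.

Ask of each missing call whether that particular site is detectable in wild type. Provisionally, treat m6A1618, m4Cm1402 and the m5C sites at 967, 1407 and 1962 as undetermined, and check this pattern by processing a standard K-12 strain identically. A2030 is normally called, so its absence at good coverage suggests reduced RlmJ methylation. In that event, inspect about five nucleotides either way, see whether the error rate matches your transcript's, and examine rlmJ and its promoter in the genome. Report it as a candidate until SELECT or oligonucleotide mass spectrometry confirms it.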